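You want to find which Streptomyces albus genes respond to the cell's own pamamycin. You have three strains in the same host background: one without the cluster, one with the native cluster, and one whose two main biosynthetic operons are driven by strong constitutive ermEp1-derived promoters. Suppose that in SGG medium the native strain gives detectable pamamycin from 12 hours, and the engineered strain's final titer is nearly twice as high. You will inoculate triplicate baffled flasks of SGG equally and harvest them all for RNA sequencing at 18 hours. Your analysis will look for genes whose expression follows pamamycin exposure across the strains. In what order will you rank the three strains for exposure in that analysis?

Your cluster-free strain makes no pamamycin, and your native strain has been making it for at least six hours by harvest, so those two are easy to place. The engineered strain is harder, because you know only its final titer, while its RNA will reflect what the cells have experienced up to 18 hours.

The replacement promoters change timing as well as strength. Constitutive transcription could start production earlier and put that strain ahead. However, it also uncouples the operons from their normal regulation, and transcripts yield no product until the acyl-CoA precursors are available. Early expression could burden growth or outrun self-resistance, while the native promoters may be very active at this stage. A doubled final titer could therefore come from producing for longer, with the engineered strain level or even behind at 18 hours. Nothing you have stated separates these histories.

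Equal inocula and matched baffled flasks of SGG take care of starting density, nutrients and aeration, but they cannot make the production curves parallel. This matters because, if you reverse the producers, a trend analysis will discard real responders and favor other genes, and triplicates will faithfully repeat the error.

Pamamycin itself is lipophilic and tends to associate with mycelium, so the supernatant alone could misrepresent exposure. Fortunately, the flasks you harvest will contain exactly the material you need. The cluster's own transcripts will also differ by construction, through deletion or promoter replacement, so their pattern cannot demonstrate a response.

Rank the cluster-free strain lowest, and order the two producers by cell-associated pamamycin per unit biomass, measured by LC-MS from each flask at the 18-hour RNA harvest, treating indistinguishable levels as tied. Exclude the cluster's own genes from the trend test. I am sure of the bottom rank, but placing the engineered strain highest from its final titer carries a real risk of reversing the true order.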